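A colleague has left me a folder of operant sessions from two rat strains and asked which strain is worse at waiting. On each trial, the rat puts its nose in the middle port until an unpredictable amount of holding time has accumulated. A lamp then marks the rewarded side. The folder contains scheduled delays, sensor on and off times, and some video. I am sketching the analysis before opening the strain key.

What would failing to wait look like here? A rat could go all the way to a side port before the lamp, which is a false alarm. It could also back out and promptly return without visiting either side, which is a premature initiation. That cheaper act should be several times more common. If I ignore it, the strains could look alike despite differing in how often they start to respond. Both will be primary outcomes.

While still blind, I will plot the time spent outside the port and use the video to distinguish real withdrawals from sensor chatter and wandering. I must avoid filtering away brief, real movements. I will also define long holds now, since differences may emerge mainly there.

Each rat gets two rates per hold category, calculated as all qualifying events divided by trials, leaving out correction trials. I will test strain, hold category and their interaction, allowing for sex and repeated measurements.

My report will show both rates and note that these files cannot rule out general hyperactivity.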